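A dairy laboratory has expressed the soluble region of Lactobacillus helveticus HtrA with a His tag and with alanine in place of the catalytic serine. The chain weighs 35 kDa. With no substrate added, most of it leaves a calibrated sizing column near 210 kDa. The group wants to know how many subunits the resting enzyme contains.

An elution peak reflects the chain actually expressed, plus anything it carries. Six subunits could therefore come from natural assembly, trapped peptides, or the substitution itself. Refolding removes peptides but leaves the alanine, so only wild type can decide.

Restore the serine, purify natively, confirm full length and β-casein cleavage, and size both proteins at matched concentrations. Assign the state from substrate-free wild type, dividing apparent mass by 35 kDa. Gram-positive ectodomains can survive purification active and be monomers, so do not presume a trimer. Evidence for mutation-driven assembly is narrow, and this comparison tests it here.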